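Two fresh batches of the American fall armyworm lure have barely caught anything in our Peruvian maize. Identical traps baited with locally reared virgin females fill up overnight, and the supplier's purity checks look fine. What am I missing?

My best bet is that the blend doesn't suit your local males. Fall armyworm pheromone responses vary geographically, and North American lures can perform poorly in South America. Purity checks only show that the supplier made the intended blend, while your females show that the traps work and males are flying.

I'd run one trial that separates the possibilities:

- For a blend mismatch, compare your lure with two or three different formulations, including one validated in Peru or Brazil. Even a regional lure can be mismatched, so favour any that match what local females emit. Include a simple two-component lure, since extra components can reduce catches.
- For the wrong release rate, try your blend at about a third and three times the current loading.
- For heat damage in transit, which could affect both batches, include lures shipped cold and stored frozen.

Use virgin females and blanks as controls, with four or five blocks and traps at least 30 m apart, just above the canopy. Rotate positions at each check for two weeks, keeping each trap with its own bait to avoid contamination.

If nothing approaches the females, have a pheromone lab analyse gland extracts from calling local females by GC-MS and GC-EAD, then field test a blend built from that profile. If they make little or none of a standard lure ingredient, try the blend with and without it, since the profile alone won't tell you whether it helps or hinders. Save some males in ethanol to confirm species and strain. Meanwhile, female-baited traps and whorl scouting will keep your monitoring going.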